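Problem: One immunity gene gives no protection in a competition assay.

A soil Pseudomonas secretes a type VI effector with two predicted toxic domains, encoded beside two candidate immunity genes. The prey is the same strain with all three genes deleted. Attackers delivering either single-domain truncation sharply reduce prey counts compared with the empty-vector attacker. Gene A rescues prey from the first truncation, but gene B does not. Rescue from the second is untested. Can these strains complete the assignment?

Each truncation already kills the deleted kin, so both domains are visible in this assay. A second prey species becomes necessary when a delivered domain spares its own species even without immunity, because that hides both the domain and its protector. Your prey has no such resistance.

Continue with self-competition. Assign A to the first domain, then challenge prey carrying empty vector, A, B or both with the second truncation. Compare log counts, and assign B if it protects while A does not. Protection from the full effector should then require both genes.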